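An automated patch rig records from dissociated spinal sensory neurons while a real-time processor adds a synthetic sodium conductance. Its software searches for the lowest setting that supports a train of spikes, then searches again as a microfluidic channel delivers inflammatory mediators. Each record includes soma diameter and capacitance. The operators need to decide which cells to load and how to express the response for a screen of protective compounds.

Let g* be threshold conductance per capacitance. Mediators drive a neuron from baseline b towards an endpoint e that is similar across sizes, so the signal is Δ = b − e. Small neurons have b near e, whereas medium–large neurons offer roughly fourfold more signal. At equal variance, required cell numbers scale as 1/Δ², making small cells about sixteen times costlier.

Therefore, load somata above 30 µm, piloting this cutoff because evidence is sparse. Program each search to require more than three spikes at that condition's own rheobase. Since e can be zero, compare baseline-adjusted differences rather than log ratios.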